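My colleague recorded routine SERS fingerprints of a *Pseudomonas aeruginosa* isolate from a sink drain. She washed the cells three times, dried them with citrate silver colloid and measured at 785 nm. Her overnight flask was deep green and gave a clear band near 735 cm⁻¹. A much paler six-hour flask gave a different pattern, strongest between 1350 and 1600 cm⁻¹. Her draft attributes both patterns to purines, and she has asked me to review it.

The six-hour assignment should wait, because pyocyanin may be its main contributor. Neither the washes nor the paler flask excludes it. Cells seem to give up their contents as they dry with silver, so the spectrum reflects what they held when harvested. Pigment can dominate in late exponential phase and be insignificant later, however green the medium becomes.

She should first compare both complete patterns with pyocyanin and nucleobase standards on her colloid. Next she should start cultures at OD 0.15 and sample at 3, 6 and 24 hours, in triplicate on three days. Each harvest needs adjusting to OD 0.3, verified by plating, because unequal loading can itself change the pattern in ways that normalisation cannot fix. Drying should stay within 90–180 minutes, with spectra averaged around the ring.

Colloid, sterile medium, filtered last wash and supernatant from an undried cell–colloid mixture will test other sources. A pyocyanin match seen only after drying cells would support release, without proving intracellular storage. Isolates differ, so she should report assignments separately for each harvest time.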